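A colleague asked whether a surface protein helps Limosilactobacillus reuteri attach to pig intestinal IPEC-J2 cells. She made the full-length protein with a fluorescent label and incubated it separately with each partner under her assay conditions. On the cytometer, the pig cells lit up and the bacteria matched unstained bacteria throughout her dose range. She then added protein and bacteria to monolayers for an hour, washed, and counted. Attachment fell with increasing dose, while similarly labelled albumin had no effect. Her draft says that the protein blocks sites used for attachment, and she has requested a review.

Her conclusion is sound. The concern with a full-length competitor is that it may settle back onto the bacteria and couple them to host cells. Counts then reflect that coupling minus the blocking, and one needs a truncated version that has lost its affinity for bacteria. Her cytometry shows that this protein binds only the pig cells at the doses used. It has no means of forming such a link, so a new construct is unnecessary.

She can finish the work in the normal way.

First, she should express the count from every well as bacteria per host cell, so that differences in monolayer density do not pass for inhibition.

Second, she should divide the mean for each protein dose by the mean for the same albumin dose on the same day. Calling this ratio R, she can calculate percent inhibition as 100 × (1 − R).

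Third, she should plot inhibition against dose and show the variation between independent experiments. Wells seeded from a single culture are only technical replicates.

Fourth, she should compare that curve with the fluorescence on the pig cells. If binding is still rising at her highest dose, she may not have reached maximal inhibition. If binding has saturated and some bacteria still attach, other adhesins probably account for the remainder.

Fifth, she should show the cytometry for both partners beside the adhesion figure, since it lets readers see that the competitor is valid.

Finally, she should keep her present wording. The experiment shows that the added protein blocks sites the bacteria use, which supports a role for the native protein. Related surface proteins could share those sites, so a claim that this particular one is required would need a deletion mutant and a complemented strain. The claim she has actually made can go forward on this design.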